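A method that recognises one form of something may report other forms as scarce or absent. The dye used to measure DNA, for instance, underestimates phage T4 stocks, probably because their sugar-coated bases interfere with it. Absorbance, which works on a different principle, indicates considerably more DNA in the same tube.

Similarly, serum raised against a protein's end can miss that protein after a tag is attached there, possibly because it needs an exposed terminus. The protein seems depleted until it is probed at a distant site.

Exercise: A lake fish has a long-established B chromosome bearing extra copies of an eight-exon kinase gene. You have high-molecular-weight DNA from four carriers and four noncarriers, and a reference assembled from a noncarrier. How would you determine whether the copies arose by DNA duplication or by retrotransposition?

Solution: Any comparison with a reference favours unchanged material, so changed material can seem lost. Short-read alignment is our dye, and diverged introns are the modified DNA. Their reads can fail to map, giving complete duplicates the exon-only excess expected of retrocopies. That pattern cannot decide the question.

Sequence long reads and compare the groups using a genomic aligner. Elevated coverage throughout, with variants concentrated in introns, indicates duplication. Unlike a well-chosen second antibody, this method leaves a gap, since it can overlook retrocopies. Realign candidate, clipped and unmapped reads separately with splice-aware GMAP, seeking direct exon joins. Require the structure to recur across carriers.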